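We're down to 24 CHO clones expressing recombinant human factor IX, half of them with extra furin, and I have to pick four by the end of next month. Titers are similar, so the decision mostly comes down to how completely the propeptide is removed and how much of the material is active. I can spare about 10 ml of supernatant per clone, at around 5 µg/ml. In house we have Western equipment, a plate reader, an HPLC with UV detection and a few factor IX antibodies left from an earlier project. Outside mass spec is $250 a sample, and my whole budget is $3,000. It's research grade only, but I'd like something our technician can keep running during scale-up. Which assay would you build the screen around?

I'd build it around a chromogenic factor IX activity assay, divided by antigen from an ELISA. Both retained propeptide and poor gamma-carboxylation reduce activity, so IU/mg captures what matters, and your technician can run both assays on the plate reader throughout scale-up.

Use matched, serum-free harvests from cultures given vitamin K1, typically 5 µg/ml, and freeze single-use aliquots. Fully active factor IX is roughly 200 to 250 IU/mg, so expect up to about 1 IU/ml. Run two or three dilutions in duplicate, with one reference throughout and a spike into untransfected medium. Include wells without factor XIa if the kit allows, and blot the leaders under reducing conditions, because factor IXa can make a poor clone look excellent.

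Use a polyclonal ELISA pair unless you know your old antibodies' epitopes. Some factor IX antibodies depend on carboxylation or the mature N terminus and would miss the inactive material. A Western mobility shift won't reliably measure processing either, as the propeptide adds only about 2 kDa to a heterogeneous glycoprotein.

Allow roughly $1,500 for reagents, subject to quotes, and $1,250 for peptide mapping of the best five, including the best clone without extra furin. Book the facility now and ask for both propeptide retention and Gla occupancy, checking that they can handle Gla peptides. Each 10 ml sample contains about 50 µg, enough to concentrate and submit as a gel band. Avoid barium precipitation or calcium-dependent capture, which would enrich the good material. Choose your four on specific activity, using processing and growth to break ties.

If you need a direct, routine processing measurement, add an ELISA with anti-propeptide detection, provided you can source the antibody and a positive control. A one-stage clotting assay is a good substitute for the chromogenic kit if you can borrow a coagulometer. If activity is low even in the furin clones, suspect carboxylation first and check the vitamin K supply, protecting it from light.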